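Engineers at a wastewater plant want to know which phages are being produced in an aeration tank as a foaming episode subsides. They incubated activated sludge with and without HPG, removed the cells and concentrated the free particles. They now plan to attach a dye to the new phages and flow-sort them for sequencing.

Run the click reaction for six hours under argon. A phage's signal equals its few HPG sites times the fraction dyed, so the usual half hour may leave it undetectable. That fraction grows while Cu(I) lasts, hence the argon, with 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM apiece of ascorbate and aminoguanidine. Stray binding probably grows with dye concentration, hence only 0.1 µM AF647-picolyl-azide. Contrast can improve while DNA remains sequenceable. These conditions come from seawater, so check both durations in sludge against matching HPG-free controls.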